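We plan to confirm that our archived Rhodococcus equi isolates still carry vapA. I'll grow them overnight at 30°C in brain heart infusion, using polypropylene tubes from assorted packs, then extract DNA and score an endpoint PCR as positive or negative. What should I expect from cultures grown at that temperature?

Mixed supplies can introduce differences that get credited to the organism. Some ready-made plant media, for example, contain extra citrate, which makes seedlings of different genotypes diverge in zinc content. With your bacterium, certain lots of plastic raise vapA mRNA at 30°C far above its level in glass, so isolates in different tubes could seem differently regulated.

To mislead you, though, that change must reach your readout, and you're scoring DNA. Your tubes may well induce the gene, but it is an equally good template whether or not it was being transcribed. Expect a band from isolates that retain vapA and none from those that have lost it. Go ahead with the tubes you have and your usual PCR controls.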